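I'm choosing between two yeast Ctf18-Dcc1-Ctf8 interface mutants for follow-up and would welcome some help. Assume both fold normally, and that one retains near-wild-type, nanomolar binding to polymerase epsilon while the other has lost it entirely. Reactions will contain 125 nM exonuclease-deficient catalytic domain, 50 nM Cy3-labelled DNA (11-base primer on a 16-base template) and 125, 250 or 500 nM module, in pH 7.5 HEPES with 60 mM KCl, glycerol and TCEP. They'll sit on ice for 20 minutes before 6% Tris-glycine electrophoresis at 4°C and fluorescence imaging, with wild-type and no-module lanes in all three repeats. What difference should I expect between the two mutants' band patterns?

I'll start with what carries the label. Only DNA is visible, and 125 nM polymerase should bind much of the 50 nM primer-template, giving a shifted band. A module that binds this complex adds substantial mass and should slow it further. With nanomolar affinity, I'd expect appreciable occupancy at 125 nM module and near saturation by 250 to 500 nM.

Could the module shift the probe by itself and mimic that? It does bind DNA weakly, but it would need to capture a sizeable fraction at 500 nM or less and hold it through electrophoresis. This probe is tiny, and the polymerase will cover most of what it binds, so I doubt that will happen. At most, I'd anticipate faint smearing of the leftover free probe at the highest concentration, which a module-plus-DNA lane would identify.

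So I expect the binding-competent mutant to resemble wild type, with the polymerase-DNA band progressively replaced by a slower, supershifted band. The non-binding mutant should resemble the no-module lane at all three concentrations, keeping the polymerase-DNA band with no distinct supershift. That should separate your two mutants clearly, although these concentrations won't resolve small affinity differences from wild type.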